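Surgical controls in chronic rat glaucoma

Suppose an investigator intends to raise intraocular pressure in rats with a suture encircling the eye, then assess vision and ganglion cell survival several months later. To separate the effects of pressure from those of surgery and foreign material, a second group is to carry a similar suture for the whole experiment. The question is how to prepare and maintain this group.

Most people would tie the control suture snugly, confirm that pressure has not risen, and consider the job finished. Yet approximately half of such eyes develop sustained hypertension within three to five weeks. They lose ganglion cells and acuity, making the experimental injury appear smaller. This is established for bilateral slipknotted nylon in Long Evans rats operated on at six or 14 weeks of age. For other strains, knots or materials the matter is unsettled, and shams should be monitored as well.

Very loose tying makes hypertension less frequent. Some eyes develop it nonetheless, and loose shams still lose some acuity. A sound procedure therefore combines a slack loop with continued measurement.

First, familiarise the animals with rebound tonometry every other day for one week, and record baseline pressure. Anaesthetise with ketamine-xylazine and make five to six subconjunctival passes of 8-0 nylon, 1.5 mm posterior to the limbus, without penetrating the sclera. Secure a slipknot with three simple throws, leaving gaps plainly visible between suture and conjunctiva. Prepare both eyes identically, but do not count them as independent replicates.

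Read pressure at two minutes and thereafter once a week, in conscious animals, between 10 am and noon. Use the mean of two measurements when they differ by no more than 2 mmHg, and the median of three otherwise.

These weekly sessions work regardless of what drives the rise, which occurs without angle closure and even after eye growth has levelled off. Progressive tightening that raises episcleral venous pressure is one candidate, and obstruction of drainage by scar tissue is another.

Finally, judge all shams against a criterion chosen before the study. Although it could miss milder elevations, a serviceable one requires at least 80% of readings to lie below 20 mmHg. Continue measuring to the endpoint, and omit every eye that fails from the control group.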